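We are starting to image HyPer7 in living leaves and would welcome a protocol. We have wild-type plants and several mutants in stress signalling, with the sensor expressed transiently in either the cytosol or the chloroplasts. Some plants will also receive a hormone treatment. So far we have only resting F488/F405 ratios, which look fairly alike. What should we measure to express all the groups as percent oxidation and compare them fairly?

The usual approach scales each group between its own dithiothreitol (DTT) minimum and peroxide maximum, but DTT does not always give a minimum. In salicylic-acid-depleted or peroxidase-overexpressing tissue it can oxidise the sensor, probably by provoking peroxide production. The affected group then looks less oxidised than it is, and similar resting ratios offer no reassurance. The evidence covers one species and one dose, so test your own material as follows.

1. Infiltrate 10 mM DTT and mock solution side by side for every genotype, compartment and treatment, and image at three minutes. Discard DTT as a reference wherever it fails to bring the ratio down. This is the step that protects your comparison most.

2. Co-express ascorbate peroxidase (APX) targeted to the same compartment as the sensor, and confirm in each background that it lowers the ratio relative to a control without APX. Keep DTT out of these leaves, because the two together can raise the ratio.

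3. Set Rmin from whichever treatment alone reproducibly gives the lowest ratio. DTT is fine wherever it goes as low as APX.

4. Set Rmax with 10 mM peroxide in leaves without added APX, which would dampen the response. Read at about three minutes, as oxidation can fade, and verify saturation in each group across 0.1–10 mM.

5. If any mutant has no usable minimum, use wild-type endpoints for every genotype, with the same sensor, leaf stage and settings, and call the scale wild-type-referenced. This requires similar maxima. Otherwise, present ratios relative to wild-type mock.

6. Compute 100 × (R − Rmin)/(Rmax − Rmin). Call it an index, since a true oxidised fraction needs complete endpoints and a correction for 405 nm brightness.

Finally, make sure that each group's resting mean sits between its endpoints. If a difference is absent from the raw ratios, suspect the references.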